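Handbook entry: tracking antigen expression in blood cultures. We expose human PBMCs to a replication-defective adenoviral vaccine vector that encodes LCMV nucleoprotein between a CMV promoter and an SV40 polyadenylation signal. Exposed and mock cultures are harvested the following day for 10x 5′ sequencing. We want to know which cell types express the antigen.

Doubts about capture arise when an arenavirus makes its own RNAs, which lack poly(A) tails. People then order custom primers, although the standard 5′ kit detects LCMV vector RNA anyway. Here, the host polymerase transcribes the nucleoprotein gene from a cassette with a polyadenylation signal. The product is an ordinary tailed mRNA, so follow the routine transgene procedure.

1. Prepare libraries with the supplied oligo-dT primer, because it binds this tail just as it binds those of host messages.
2. Add the cassette's transcribed sequence to the human reference as an annotated gene, because only annotated genes are counted. The other LCMV genes are absent from this vector and need no entries.
3. Align exposed and mock cultures to that reference, so that any false assignments show up in the mocks.
4. Inspect empty droplets from exposed cultures, since abundant transcripts can leak from damaged cells.
5. Divide antigen-positive cells by total cells for each donor and cell type, so that differences in cell composition do not distort the answer.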